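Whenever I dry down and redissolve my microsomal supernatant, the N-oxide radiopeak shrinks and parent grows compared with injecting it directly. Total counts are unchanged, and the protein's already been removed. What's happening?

Your N-oxide is almost certainly being reduced back to parent during the dry-down. The label stays in the molecule, so total counts do not change, and the reaction needs no enzyme. Trust the direct injection, because the dried samples understate N-oxidation and overstate remaining parent.

The likeliest cause is the concentration of reducing components that survive protein removal. Trace iron together with leftover NADPH, or any glutathione, DTT or ascorbate you added, can reduce N-oxides as the volume falls. Heat is the other contributor, particularly once the tube is dry and evaporation no longer cools it.

The simplest fix is to skip drying. Dilute the supernatant with aqueous mobile phase to roughly the starting gradient composition and inject a larger volume. If you need to concentrate, remove only the organic solvent under nitrogen at room temperature, leave the aqueous portion and inject promptly. Try about 1 mM EDTA, added when you quench, and omit added reductants where the experiment allows. Avoid adding an oxidant, which could make N-oxide from parent.

To find the cause, collect the N-oxide peak from a direct injection and divide it between clean solvent, blank incubation supernatant containing cofactors, and the same supernatant with EDTA. Dry each as usual, dry a second supernatant portion without heat, and keep an undried control. Conversion only in supernatant implicates the matrix, and protection by EDTA points to metals. Conversion in clean solvent, or protection by cooler drying, points to heat. Compare absolute counts in both peaks, since parent should gain what the N-oxide loses.

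If gentle concentration still causes conversion, dilute the supernatant to below 5% organic, load it on a polymeric SPE cartridge, wash away the salts and cofactors, and elute in a small volume that you can dilute and inject. Alternatively, collect fractions from a direct injection and count them offline, where conversion after separation no longer matters.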